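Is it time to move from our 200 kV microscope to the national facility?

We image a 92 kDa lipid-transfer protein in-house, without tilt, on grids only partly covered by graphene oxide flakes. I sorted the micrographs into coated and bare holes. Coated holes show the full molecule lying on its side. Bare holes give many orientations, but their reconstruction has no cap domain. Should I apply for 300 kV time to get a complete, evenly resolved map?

Best answer: Most people would book the bigger instrument and tilt the coated holes. However, higher voltage will not restore a damaged cap, and tilting weakens the signal. Your bare holes are effectively a second preparation, in which a capless majority may mask complete molecules at useful angles.

Learn the cap's appearance from the coated-hole averages. Then go back to all bare-hole picks, rejected ones included, and exclude the crowded capless classes. Divide the rest into a larger number of 2D classes, adjusting and repeating until no fresh capped views turn up. Retain those with a cap and visible secondary structure, however small. Do not leave this decision to 3D classification, which may mix the two forms.

If their angles complement the coated-hole set, refine both together without duplicates, and confirm that the cap stays clear and directional resolution improves.

The approach is not widely tested, so count your own capped particles. Should they add no views, request a short session at 30–35°. Tilting helps some proteins this small, but look for a better map before committing further time.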